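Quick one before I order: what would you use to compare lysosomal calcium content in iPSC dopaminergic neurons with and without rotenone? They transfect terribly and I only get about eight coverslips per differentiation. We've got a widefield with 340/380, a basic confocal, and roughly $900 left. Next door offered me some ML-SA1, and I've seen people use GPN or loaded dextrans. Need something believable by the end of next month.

I'd use Fura-2 on your widefield with GPN, and take the free ML-SA1 as a second readout. ML-SA1 alone mixes content with channel activity, which rotenone-generated oxidants can increase, so its peak could rise even as the store shrinks. Skip dextrans, since their pH calibration would eat your coverslips and time.

1. Order Fura-2 AM, Pluronic, GPN, thapsigargin and ionomycin. Small packs should fit $900, but check quotes.
2. Load 2 µM Fura-2 for 30 minutes and rest for 20. Use two spare coverslips to confirm responses and a tolerated rotenone dose, starting around 50 nM for 24 hours.
3. Switch to calcium-free saline with 0.5 mM EGTA, add 1 µM thapsigargin, wait for recovery, then add 200 µM GPN. This limits influx and ER contributions. Finish with ionomycin in calcium.
4. Per differentiation, use three vehicle and three rotenone coverslips for GPN, and one pair for 20 µM ML-SA1. Aim for three differentiations, which are your n, so stagger them now.

Compare baseline-subtracted areas and call the result GPN-releasable calcium. If thapsigargin abolishes the pilot response, omit it and acknowledge a possible ER contribution. Check on a spare well that GPN clears LysoTracker in both groups, because rotenone could slow lysis and mimic a smaller store.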